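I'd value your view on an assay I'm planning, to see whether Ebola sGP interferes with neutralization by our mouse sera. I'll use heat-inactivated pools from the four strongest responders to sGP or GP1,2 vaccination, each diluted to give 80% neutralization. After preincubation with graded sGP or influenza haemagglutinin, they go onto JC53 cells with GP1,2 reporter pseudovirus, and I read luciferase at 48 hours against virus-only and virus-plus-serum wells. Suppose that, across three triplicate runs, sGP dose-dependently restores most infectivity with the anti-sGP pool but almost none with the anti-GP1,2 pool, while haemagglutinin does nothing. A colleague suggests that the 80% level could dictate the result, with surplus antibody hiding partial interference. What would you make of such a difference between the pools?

I first ask whether 80% neutralization leaves enough spare antibody to hide interference. With a simple binding curve of slope one, it corresponds to four times the half-neutralizing concentration. Removing a quarter of the active antibody would raise infectivity from 20% to roughly 25%, removing half would give 33%, and removing 90% would give 71%. A small effect could be missed, but substantial removal should show.

Does matching the starting level really cancel this between pools? It does so only if their slopes are similar. However, the anti-GP1,2 curve would have to be nearly flat to conceal the depletion that rescues most infectivity in the other pool, and the titrations used to choose your dilutions would reveal that.

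The pools may also differ in serum concentration and total sGP-binding antibody, which could soak up competitor. I would expect that burden to be greater in the anti-sGP pool, working against your result. Haemagglutinin's inactivity also argues against a nonspecific protein effect.

I would read the difference as real. Neutralization by the anti-sGP pool depends largely on antibodies that sGP can divert, whereas the anti-GP1,2 pool largely resists diversion over the tested range. The 80% level is suitable, although the result describes these strong responders and does not exclude minor interference with the anti-GP1,2 pool.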